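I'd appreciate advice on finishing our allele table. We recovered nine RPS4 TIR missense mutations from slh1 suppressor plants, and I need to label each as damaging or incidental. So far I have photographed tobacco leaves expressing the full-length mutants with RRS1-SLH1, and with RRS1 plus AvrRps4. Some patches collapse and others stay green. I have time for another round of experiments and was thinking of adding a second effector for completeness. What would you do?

Spend that round on the isolated TIR domain. Another effector would still act through the overexpressed pair, which can make defective alleles appear healthy. It might miss something like a third of them, although that estimate has very little behind it.

1. Introduce all nine mutations into RPS4(1–250)-GFP. Add a known neutral substitution if available, to check whether the fragment is oversensitive.
2. Infiltrate Nicotiana tabacum with no partner or effector. Give each leaf unmutated fragment and GFP-only spots, assess collapse about three days later, and repeat.
3. Measure short and full-length proteins by immunoblot, sampling ahead of collapse.
4. Enter "impaired" for any normally accumulating mutant with reliably diminished death in either test, and state which test failed. Enter "possibly incidental" only when both forms work.
5. For split results and possibly incidental alleles, cross the original line to rrs1 and to rrs1 rps4 knockouts. The RPS4 mutation explains suppression if the former progeny are stunted and express defense genes while the latter are healthy.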